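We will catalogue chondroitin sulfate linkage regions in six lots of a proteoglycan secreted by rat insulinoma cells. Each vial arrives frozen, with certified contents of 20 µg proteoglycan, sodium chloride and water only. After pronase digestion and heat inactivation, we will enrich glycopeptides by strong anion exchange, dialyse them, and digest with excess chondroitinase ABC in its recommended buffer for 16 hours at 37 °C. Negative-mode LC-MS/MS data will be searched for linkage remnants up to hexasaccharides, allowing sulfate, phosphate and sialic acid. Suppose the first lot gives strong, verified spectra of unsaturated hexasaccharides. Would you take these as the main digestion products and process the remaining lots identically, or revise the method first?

Strong hexasaccharide spectra show that these products exist, but a search that stops at six sugars could give the same picture if most chains remained longer. What matters is whether anything in this preparation would stall chondroitinase ABC before its usual endpoint, the linkage tetrasaccharide carrying one unsaturated disaccharide.

An inhibitor is the strongest candidate. Insulin-secreting cells release zinc, which inhibits this enzyme, so crude conditioned medium would deserve some thought. Your vials, however, are certified to contain only proteoglycan, sodium chloride and water. That salt, along with the salt used for anion exchange elution, is removed by dialysis. Surviving pronase could destroy the lyase, but heat inactivation and enrichment both precede its addition. With excess enzyme, the recommended buffer and 16 hours for at most 20 µg of material, there is no good reason to expect a dominant hidden pool of longer stubs.

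The opposite possibility is that shorter remnants predominate while the hexasaccharides merely give attractive spectra. The enzyme generally spares the last disaccharide next to the linker, and shorter products already fall within your search, so they would not be excluded from the catalogue. Fragmentation of longer chains in the source is also a poor explanation, since it requires those chains to have survived digestion in quantity.

Finally, sulfate and phosphate are close in mass, and substitution affects ionisation. Those points bear on the assignment and exact proportions of individual glycoforms, but they do not undermine a verified hexasaccharide backbone. The remaining lots have the same certified composition, so nothing suggests they would digest differently.

I would take the unsaturated hexasaccharides as the main digestion products and process the other five lots identically. I am confident in this reading, because it is the enzyme's expected endpoint and your conditions favour reaching it.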